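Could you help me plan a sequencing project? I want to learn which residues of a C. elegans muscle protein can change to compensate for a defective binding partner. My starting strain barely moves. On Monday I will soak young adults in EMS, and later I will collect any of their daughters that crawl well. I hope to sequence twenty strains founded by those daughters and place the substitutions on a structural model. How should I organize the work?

Change Monday's treatment to synchronized L2 larvae, or you may have few strains to sequence. EMS damage becomes mutation after a variable number of divisions. With adult parents, that can happen inside the embryo, so a crawling daughter may lack the mutation in her germline. Young larvae have germline divisions ahead in which to fix it, yet usually produce only a few mutant siblings. Distribute the parents widely, keep one line per plate, and sequence only lines with crawling F2. The evidence for this timing is limited, so record what fraction transmit.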